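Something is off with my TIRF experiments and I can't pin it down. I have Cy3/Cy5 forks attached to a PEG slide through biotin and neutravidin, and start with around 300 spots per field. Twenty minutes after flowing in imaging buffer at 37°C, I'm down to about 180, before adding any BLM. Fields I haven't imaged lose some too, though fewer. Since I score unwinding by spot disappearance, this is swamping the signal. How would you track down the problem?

You probably have two losses: photobleaching, which explains the extra loss in imaged fields, and something independent of light. For the second, my first suspect is the imaging buffer, especially if it contains glucose oxidase and catalase. That system acidifies within tens of minutes, and the enzyme preparations can carry nucleases. Next come fraying or melting of a short duplex at 37°C, then loss of the anchor from an ageing PEG surface.

To separate these, set up channels with plain buffer at 37°C, complete imaging buffer at 37°C, and plain buffer at room temperature. Count several fresh fields at zero and twenty minutes, flushing in fresh imaging buffer just before each count. Refocus and excite each dye directly, since drift or a FRET change can mimic disappearance.

If only the complete buffer loses spots, check its pH after twenty minutes. Switch to pyranose oxidase with catalase, or to 2.5 mM PCA with about 50 nM nuclease-free PCD, and use 50 mM buffer adjusted at 37°C. Loss that stops when you replace magnesium with EDTA points to nuclease, so replace the enzymes and BSA.

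If plain warm buffer also loses spots, see which strand leaves. Losing only the non-biotinylated strand suggests melting, so lengthen the duplex to at least 30 bp or work at 25 to 30°C. If both leave, suspect the surface, which you can confirm with a labelled biotinylated oligo alone. Make fresh slides, use fresh neutravidin, and wash thoroughly. A channel without neutravidin will show whether some spots were merely adsorbed.

For the bleaching, include 2 mM Trolox, seal the ports, and take one short exposure every 10 to 30 seconds with the lasers shuttered between frames.

Aim for under 10% background loss, and run a matched BLM control without ATP. If some loss persists, put Cy5 on the tethered strand and Cy3 on the released one, and score only events where Cy3 disappears while directly excited Cy5 remains.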